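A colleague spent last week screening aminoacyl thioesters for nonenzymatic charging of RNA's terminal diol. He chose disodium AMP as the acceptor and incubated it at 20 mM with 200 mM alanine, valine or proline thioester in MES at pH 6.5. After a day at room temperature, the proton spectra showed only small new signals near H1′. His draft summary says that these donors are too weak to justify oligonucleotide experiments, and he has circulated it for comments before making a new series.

The spectra do not yet support that conclusion, because AMP is expected to react poorly even with donors that charge RNA. It resembles an RNA residue on paper, but its phosphate is a monoester and can be doubly charged. The corresponding group in RNA is a singly charged diester. Diesters and unphosphorylated nucleosides have comparable reactivity, while the monoester falls well below both. A higher diol pKa is the likely cause, though this is deduced from trends.

He should repeat the screen on unprotected adenosine before synthesising anything. Findings elsewhere have been mixed, so he should keep a matched AMP sample to see whether the penalty appears under his conditions and how large it is.

The repeat needs about 20 mM adenosine, 200 mM thioester with its amine free, and 0.5–1 M MES at pH 6.5 and room temperature. Undissolved material calls for lowering adenosine to 2 mM, since returning to the nucleotide would restore the original problem. After following the NMR for at least a day, he should divide the combined H1′ areas of the 2′-, 3′- and bis-esters by the H1′ area of every nucleoside species. Roughly 20–25% is a reasonable expectation for a simple alanine donor.

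There is no need to block the 5′-hydroxyl, which is scarcely acylated. Parallel samples of the 2′-deoxy and 2′,3′-dideoxy nucleosides should remain nearly unchanged and will establish that selectivity.

Any hit should then go onto a labelled oligonucleotide paired with its complement. A single strand would also react at internal 2′-hydroxyls and exaggerate terminal charging. The denaturing gel must be cold and near pH 5 so that the esters survive, and a duplex with a 3′-phosphate on the labelled strand should be almost free of product. Small differences among the three amino acids should be settled at this stage, because close nucleoside rankings may not transfer.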